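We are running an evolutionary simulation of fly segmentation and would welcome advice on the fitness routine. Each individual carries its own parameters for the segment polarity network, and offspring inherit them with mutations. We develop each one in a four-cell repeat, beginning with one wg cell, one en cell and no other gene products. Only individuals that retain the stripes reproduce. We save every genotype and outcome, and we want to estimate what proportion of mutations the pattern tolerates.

Make the fitness routine calculate each individual's early ci and ptc background before development begins. A real embryo has these products before en comes on. Yours must build them while WG is already signaling, so en may switch on out of place before CN can repress it. You would score some tolerable mutations as lethal and select for winning a race that your code created.

First, check the early species against expression data. The list should include ci, CI, CN, ptc and PTC. Exclude anything absent at that stage or whose induction you mean to study.

Second, take those five equations in an isolated cell, fix EN and HH at zero, and find where all five derivatives vanish. Oscillations make integration endpoints unreliable, so call a root finder and vary the guess to look for additional solutions. Redo this after every mutation. The parent's solution is a useful guess, but the offspring needs its own.

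Third, load the result into the three cells outside the en stripe, including the wg cell. The en cell gets none, since EN shuts off ci.

Fourth, give wg and WG their scaled maximum of 1 in one cell, and do likewise for en and EN immediately behind it. All remaining species, hh included, begin at zero. Equilibrating the linear WG transport and decay equations with wg fixed at 1 is optional and usually adds little.

Fifth, audit the rejected genotypes using steady-state levels. Internal WG should be above the half-maximal constant for autoactivation in the wg cell and below it next door, imports included. External WG at the en cell should exceed the constant for en activation, and CN in EN-free cells should exceed that for en repression. Many rejections that meet all four conditions point toward the initial state.

Finally, score one saved batch of mutants under both routines and give both tolerated proportions. Random draws can succeed several times as often with the background supplied, but that comes from a single model, and evolved genotypes may differ. The calculated background is also approximate and makes the task easier.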